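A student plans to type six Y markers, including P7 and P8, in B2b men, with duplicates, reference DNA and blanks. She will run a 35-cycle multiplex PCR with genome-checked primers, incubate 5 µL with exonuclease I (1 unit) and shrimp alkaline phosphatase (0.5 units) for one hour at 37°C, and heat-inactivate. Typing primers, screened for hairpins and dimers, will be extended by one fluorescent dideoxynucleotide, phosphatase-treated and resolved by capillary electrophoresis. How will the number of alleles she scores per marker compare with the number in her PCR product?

I first wonder whether the cleanup could run out of capacity, since leftover PCR primers could be labelled and leftover dNTPs could allow extension past the typing site. Assuming twelve primers at roughly 0.2 µM, I get 12 pmol in 5 µL, or about 0.3 nmol of nucleotides. One unit of exonuclease I nominally releases 10 nmol in 30 minutes, so an hour gives roughly a sixtyfold margin.

For dNTPs at roughly 200 µM each, I get 4 nmol, or 12 nmol of phosphate to remove. Half a unit of phosphatase nominally handles about 500 nmol per minute. Even if it works a hundred times more slowly on these substrates in PCR buffer, it finishes within minutes. The second phosphatase treatment similarly deals with unused fluorescent terminators.

Could extension itself invent an allele at P7 or P8? I would need a wrong terminator incorporated at perhaps a tenth of the correct rate, whereas misincorporation is ordinarily far below that. Self-priming has been screened against, and blanks would reveal it. If either marker lies in duplicated Y sequence, two peaks could appear, but those would represent two variants already present in the amplified DNA.

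I therefore expect her to score the same number of alleles as her PCR product contains, normally one per marker. A reproducible pair of substantial peaks at P7 or P8, with clean controls, would point to co-amplified copies that differ, which she could confirm by sequencing the product.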